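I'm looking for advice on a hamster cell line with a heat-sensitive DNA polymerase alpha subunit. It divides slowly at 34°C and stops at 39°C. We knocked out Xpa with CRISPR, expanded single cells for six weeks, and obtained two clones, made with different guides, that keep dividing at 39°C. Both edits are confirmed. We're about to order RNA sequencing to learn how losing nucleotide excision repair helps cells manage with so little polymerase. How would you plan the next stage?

Hold the sequencing order and immunoblot the polymerase subunit at 39°C. Your question presumes that the clones have little polymerase, but six weeks of expansion favored any cell that recovered it, and troubled replication may have provided the mutations. Different guides help exclude off-target cutting, yet both clones went through the same selection. How often this happens in cultured cells is uncertain, so check directly.

1. Seed both scored clones, the unedited mutant and its wild-type counterpart at 34°C. Move them to 39°C for long enough to deplete the subunit in the unedited mutant, then harvest everything together and probe alongside a loading control.

2. Judge each clone against the unedited mutant. A recovered band means you can report proliferation associated with recovered polymerase, but profiling that clone will not explain life with too little. If the subunit persists even in the parent, heat may only inactivate it, and the remaining tests must carry the argument.

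3. Disrupt another gene largely specific to this repair pathway, such as Xpc. Skip Ercc1, given its roles in recombination and crosslink repair. Continued arrest would count against the pathway.

4. Repeat the Xpa edit in early-passage cells and test pools promptly beside a control guide, since you cannot dissect tetrads. Regard occasional surviving colonies as possible escapees and blot them. A polymerase degron in wild-type cells would test the interaction independently.

5. Re-express Xpa in both clones and sequence the polymerase gene. With no backcross available, add-back is especially valuable. If it lowers the subunit again, the knockout itself affects abundance. If repair returns but growth persists, suspect an acquired change.

Order the profiling once polymerase proves scarce, the second knockout also helps, and fresh Xpa edits give a rescue that re-expression reverses. Scarcity alone is insufficient, as cells could have improved the enzyme's activity or circumvented the defect.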